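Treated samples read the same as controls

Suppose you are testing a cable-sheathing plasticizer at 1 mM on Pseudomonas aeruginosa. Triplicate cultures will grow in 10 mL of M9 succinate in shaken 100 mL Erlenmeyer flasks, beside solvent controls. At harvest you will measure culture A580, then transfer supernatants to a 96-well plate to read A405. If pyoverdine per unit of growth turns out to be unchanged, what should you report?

Most people would check the blanks and replicates and then report a negative, and that is correct here.

Microplate negatives need a second look when the bacteria grew in the wells. Some plasticizers, in one strain if not more, have no detectable effect in King B plate cultures but lower pyoverdine by roughly 20–80% at 1 mM in M9 succinate flasks. The remedy is to retest in that medium in shaken flasks one-tenth full. Your cultures already grow that way, and the plate only holds supernatant for reading.

Finish with the normal checks. Use equal well volumes and subtract cell-free compound blanks. Look at A405 and A580 individually, and make sure that droplets or clumps are not distorting turbidity. Then compare A405/A580 with the solvent control and give the spread among flasks.

An unchanged value is plausible, since several plasticizers cause no significant reduction under these conditions. Report no detectable effect on pyoverdine at 1 mM in shaken M9 succinate flasks, and move on to the next compound.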